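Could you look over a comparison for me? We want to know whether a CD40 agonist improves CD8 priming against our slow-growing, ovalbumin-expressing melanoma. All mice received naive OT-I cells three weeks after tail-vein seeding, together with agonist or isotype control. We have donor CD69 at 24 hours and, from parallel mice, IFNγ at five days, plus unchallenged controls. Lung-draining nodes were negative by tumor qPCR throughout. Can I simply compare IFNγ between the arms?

Yes. Priming can look misleadingly good when T cells arrive about a day after tumor injection, probably because dying cells act as an adjuvant. Yours arrived at three weeks, so both arms reflect established nodules.

Gate on donor cells, subtract unstimulated background, and compare IFNγ-positive percentages using each mouse as one replicate. Report the difference with a confidence interval, and show CD69 alongside it. Baseline priming is inconsistent across laboratories, so check yours by comparing the isotype arm with the unchallenged mice.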